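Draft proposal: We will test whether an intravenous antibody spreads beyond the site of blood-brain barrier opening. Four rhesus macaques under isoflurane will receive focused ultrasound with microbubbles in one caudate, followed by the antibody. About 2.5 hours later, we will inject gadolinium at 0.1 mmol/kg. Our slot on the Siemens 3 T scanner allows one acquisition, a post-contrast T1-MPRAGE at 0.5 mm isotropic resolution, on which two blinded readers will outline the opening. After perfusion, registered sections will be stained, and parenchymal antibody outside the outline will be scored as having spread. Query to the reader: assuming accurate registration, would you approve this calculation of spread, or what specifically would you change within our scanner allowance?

The calculation treats tissue without visible enhancement as tissue whose barrier stayed shut. Any opening that the scan misses is therefore credited to spread, an error that favors the hypothesis. Blinding controls reader bias, but two readers can agree perfectly on an outline that is too small.

The delay is a lesser concern. Some resealing will occur over 2.5 hours, but permeability to a small gadolinium chelate generally outlasts permeability to an antibody. Gadolinium also diffuses faster, which tends to make the outline generous wherever it is detectable. Perfusion and parenchymal scoring deal reasonably with antibody left in vessels, and four animals suffice for a descriptive result.

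Detectability is the real weakness. Opening should taper toward the edge of the focus, and adjacent white matter, being less vascular, will admit little contrast. MPRAGE gives excellent anatomy, but its inversion-prepared gradient-echo contrast is comparatively poor for faint enhancement. Voxels of 0.5 mm add a heavy noise penalty, and there is no baseline to subtract. Sensitive staining could thus reveal antibody that entered directly through a weakly opened rim, exactly where true spread would be expected.

A T1-weighted three-dimensional fast spin-echo acquisition generally shows weak enhancement better at the same dose, and it suppresses distracting signal from flowing blood, although results on its advantage for outlining barrier openings differ between labs. Moving to 0.8 mm also quadruples voxel volume. The loss of anatomical detail is acceptable, since a finely drawn boundary is of little use if it marks only the brightest core.

I would not approve the calculation as drafted. Replace the MPRAGE with one post-contrast T1-SPACE at about 0.8 mm isotropic, and report the outcome as antibody beyond the MRI-detectable opening, which does not by itself prove spread. I am fairly confident that this improves detection, although underestimation by MPRAGE remains a risk of unknown size in these animals.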